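A rat that eats one gram on top of two still in its gut is as full as one that eats three from empty. Yet the usual satiety score, the wait after a meal divided by its size, rates the small meal three times as satisfying for the same wait. Leftovers were set to zero, so their effect is credited to the meal. Any calculation that dictates one unknown passes the mistake on to whatever it estimates.

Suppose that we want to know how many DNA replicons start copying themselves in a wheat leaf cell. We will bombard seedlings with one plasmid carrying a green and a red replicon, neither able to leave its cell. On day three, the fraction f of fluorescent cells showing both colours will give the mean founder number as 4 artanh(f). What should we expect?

This formula also dictates an unknown: it awards each colour half the founders. The colour share is our leftover food, and founder number is the score that must absorb it. If one colour starts less often, fewer cells show both, which the formula can explain only by having fewer founders. With a true mean of three and a 15% minority share, it reports about 1.5.

Sharing a plasmid equalises delivery, but need not equalise founding. In one plant DNA virus system, a linked colour can supply just 13–32% of founders. Wheat may differ, so regard the planned figure as a minimum and measure the share. In each leaf, count green-only (G), red-only (R) and double-positive (B) cells. Green founders average ln(1 + B/R), and red founders ln(1 + B/G). Report their sum, together with green's share of it.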